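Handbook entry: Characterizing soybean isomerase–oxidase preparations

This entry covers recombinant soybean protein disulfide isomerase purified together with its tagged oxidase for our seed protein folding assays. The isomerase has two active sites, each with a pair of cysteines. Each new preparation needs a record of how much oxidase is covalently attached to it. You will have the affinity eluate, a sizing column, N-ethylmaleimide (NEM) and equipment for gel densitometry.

A single NEM-blocked gel could lead you to record a largely covalent preparation as largely noncovalent. One active-site cysteine holds the partner. The other, the resolving cysteine, can escape NEM in the folded complex and break that bond as SDS unfolds it. Readings can be severalfold low, however long or heavily you block.

1. Run the sizing column, then determine the molar ratio on a reducing gel. This measures association whether or not the bond survives.
2. Block with 20 mM NEM for 10 minutes at room temperature, add nonreducing SDS buffer and heat at 95°C for 5 minutes. Load an equal reduced sample as the total. Apparent linkage is 1 − (nonreduced oxidase monomer intensity ÷ reduced oxidase monomer intensity). A value far below the associated fraction suggests bond loss.
3. Process a resolving cysteine-to-alanine mutant alongside. This is the decisive control, because a large rise implicates that thiol. If the oxidase folds poorly, co-express another isomerase that does not co-purify.
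4. Mutate each active site separately, and accept only complexes that migrate like wild type. The wrong site can trap a non-native species.
5. Mutate the oxidase's suspected linking cysteine. If stable oxidase no longer brings the isomerase along, association probably requires the disulfide.
6. Record wild-type linkage as a lower bound, beside the ratio and mutant value. The mutant may stabilize a transient bond, so it cannot give exact wild-type occupancy.

Without mutants, try acid quenching before denaturing alkylation, or immediate heating in SDS buffer with 50 mM NEM. Neither is established as quantitative.

The evidence comes from a narrow set of related complexes, and burial of the cysteine is inferred, so let steps 1 to 3 show whether soybean behaves this way. Ordinary blocking should suffice where free thiols are accessible or far from the bond.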